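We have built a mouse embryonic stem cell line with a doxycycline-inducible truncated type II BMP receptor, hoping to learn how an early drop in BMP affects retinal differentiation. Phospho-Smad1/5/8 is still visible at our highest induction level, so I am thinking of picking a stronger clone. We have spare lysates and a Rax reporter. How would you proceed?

What catches my eye is the residual BMP signal despite heavy expression of a truncated receptor. In Xenopus caps, this construct can largely silence Activin/Nodal–Smad2 at that point. A stronger clone might mainly make your experiment harder to interpret. Experience varies between labs, so check your cells directly.

1. Dilute doxycycline stepwise to zero, including an SB431542 control titrated for mouse cells.

2. Probe phospho-Smad1/5/8, phospho-Smad2, their totals and a loading control. With totals unchanged, express each phospho-Smad/loading ratio as a fraction of the uninduced ratio.

3. Use the best BMP suppression that keeps phospho-Smad2 within the uninduced spread. There may be no such window, leaving you to replace the construct or acknowledge blocking both pathways.

4. Score Rax and retina formation in untreated, induced, SB431542-only and combined cultures.

Run that last comparison before adopting Activin/Nodal inhibition. Dual blockade encourages retinal fate in frog caps, yet when sustained it can repress eye-field genes in adherent human embryonic stem cells. Neither outcome tells you what mouse cells will do.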